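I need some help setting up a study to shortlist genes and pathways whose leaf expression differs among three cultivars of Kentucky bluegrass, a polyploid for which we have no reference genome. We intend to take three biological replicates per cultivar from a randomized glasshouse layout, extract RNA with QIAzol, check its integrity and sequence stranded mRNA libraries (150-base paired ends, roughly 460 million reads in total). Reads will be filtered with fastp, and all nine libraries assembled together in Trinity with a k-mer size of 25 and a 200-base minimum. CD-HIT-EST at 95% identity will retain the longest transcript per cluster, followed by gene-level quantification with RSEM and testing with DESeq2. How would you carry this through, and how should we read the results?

Starting at the bench, I ask what each step does to grass leaves besides its job. Cutting triggers wound responses, so I would take matched leaves at the same time of day and freeze them immediately. QIAzol can carry over polysaccharides, phenol and DNA, but young grass leaves are usually manageable, and purity checks, DNase and a cleanup cover this. Chloroplast ribosomal peaks can depress integrity scores in intact RNA, so I would inspect the traces. Poly(A) selection loses most organellar transcripts, which limits scope equally across cultivars. None of these should invent large cultivar differences.

The step I weigh most is clustering at 95%, which will merge many homoeologues and alleles. Opposing changes between copies could cancel, while divergent alleles left on separate contigs could mimic on/off expression. This would defeat a copy-specific study, but it would have to affect much of the transcriptome to spoil a pathway shortlist. Pooling all nine libraries represents every cultivar, so I expect mainly individual misleading hits. Keeping the longest transcript could disadvantage a divergent cultivar, which I would look for in mapping rates.

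I would go ahead as planned. Roughly 50 million reads per library is adequate, even if that counts both mates. I would set the correct strand orientation in Trinity and RSEM, check completeness with BUSCO, remove non-plant contigs and rebuild the transcript-to-gene map for the retained sequences. RSEM estimates then go through tximport into DESeq2, with low counts filtered, an overall cultivar test and three pairwise contrasts. I would shortlist at an adjusted p below 0.05, prioritise roughly twofold changes, annotate against grass proteins and test enrichment against the expressed, annotated genes.

I would read the hits as candidate genes, or groups of close copies, that differ among cultivars under these glasshouse conditions. For leading candidates, especially on/off ones, I would inspect related contigs and confirm by qPCR with primers in conserved sequence.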